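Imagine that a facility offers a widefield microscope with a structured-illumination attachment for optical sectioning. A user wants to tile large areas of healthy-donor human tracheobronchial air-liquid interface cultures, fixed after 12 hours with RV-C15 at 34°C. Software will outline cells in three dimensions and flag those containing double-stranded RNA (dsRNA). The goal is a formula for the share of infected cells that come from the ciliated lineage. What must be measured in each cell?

Start with what each stain reports. An apical tuft of acetylated α-tubulin shows that a cell bears cilia at fixation. Nuclear FOXJ1 shows that it runs the program for making them, which starts before cilia appear.

In these cultures, rhinovirus C replicates mainly in FOXJ1-positive cells, and only some of them have tufts. Infection may redistribute their tubulin, or some may be immature. Either way, the tuft is absent from the specimen itself, so changing the optics cannot recover it. FOXJ1 levels, meanwhile, change little with infection.

Now divide the N dsRNA-positive cells into four groups:

- a cells have both FOXJ1 and a tuft.
- b cells have FOXJ1 only.
- c cells have a tuft only.
- d cells have neither.

Tuft scoring gives T = (a + c)/N, whereas FOXJ1 scoring gives F = (a + b)/N. Subtracting gives F − T = (b − c)/N. When c is small, tuft scoring understates the lineage's share by about b/N and hands that same amount to other cell types. Tiling a larger area only makes the wrong answer more precise.

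The procedure follows from this:

1. Stain infected cultures and matched mocks for dsRNA, FOXJ1, acetylated α-tubulin and nuclei, using isotype-specific secondaries for the first two and adding the conjugated tubulin antibody afterward.
2. Collect sections every 1 µm from the cilia down through the nuclei.
3. Set the dsRNA threshold from the mocks.
4. Use orthogonal views to tie each signal to the right cell.
5. Count a, b, c and d for each donor.

The last step also tests the premise, which derives from pictures instead of tallies and on which laboratories' results differ. A large c means another lineage marker is needed. Expect a + b to make up most of N, with b above zero and c small. Then report F as the lineage share and T separately as the share bearing cilia.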